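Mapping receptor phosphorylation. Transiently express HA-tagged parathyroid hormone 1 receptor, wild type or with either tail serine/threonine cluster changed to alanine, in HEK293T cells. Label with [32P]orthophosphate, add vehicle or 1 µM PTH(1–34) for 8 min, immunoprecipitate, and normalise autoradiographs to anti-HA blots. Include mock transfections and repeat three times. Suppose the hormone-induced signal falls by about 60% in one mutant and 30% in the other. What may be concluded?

Let's walk through what each step does to the receptor. The alanines remove phosphate acceptors, but they could also reduce expression or surface delivery. Dividing by the HA signal corrects for expression and immunoprecipitation yield, though it still counts intracellular receptor that never meets hormone. For delivery alone to explain our numbers, the surface fraction would have to fall by roughly 60% and 30%. That is unlikely for substitutions in a flexible cytoplasmic tail that leave the binding domain and transmembrane core intact. At 1 µM, the hormone should also saturate the receptors despite modest affinity changes or losses to plastic. Surface HA staining would be a simple confirmation, but we have no particular reason to expect a defect.

Next we have the label and the handling. Radioactive phosphate enters the ATP pool and labels many proteins, so something else could come down with the antibody. The mock transfection identifies nonspecific bands, and the vehicle lanes give us basal labelling. The HA epitope is unchanged by the mutations, and all three constructs share the same labelling and lysis conditions, so none of these steps should produce this pattern.

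Finally, the alanines may affect their neighbours. Receptor kinases can phosphorylate sites in sequence, and altered arrestin binding can change access for phosphatases. Our losses sum to about 90%, which fits two largely separate contributions, although it doesn't prove independence. This limits how literally we read the percentages without changing which regions matter.

We can conclude that both clusters contribute to PTH-induced phosphorylation, with the cluster whose mutation removes 60% making the larger contribution at eight minutes. Together they probably account for most of the response. We cannot yet assign individual residues or exact phosphate occupancies. A double mutant would show what remains outside the clusters, and mass spectrometry would identify the modified residues.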